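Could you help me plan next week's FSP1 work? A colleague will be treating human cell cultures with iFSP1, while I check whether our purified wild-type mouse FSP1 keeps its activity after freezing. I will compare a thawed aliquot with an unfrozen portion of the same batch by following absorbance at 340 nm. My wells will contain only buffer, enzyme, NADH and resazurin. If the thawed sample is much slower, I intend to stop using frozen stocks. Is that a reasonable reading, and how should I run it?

Yes, a direct comparison of rates answers your question. A slow mouse FSP1 reaction is misleading when someone adds high-dose iFSP1 and expects it to spare the enzyme, because that compound inhibits purified mouse FSP1 in the NADH/resazurin assay. Your wells contain no inhibitor, so neither inhibition by iFSP1 nor any interference from it can contribute. The two samples differ only in their storage.

1. Thaw the frozen aliquot on ice and measure the protein concentration of both samples.
2. Dilute each to 3 μM in 375 mM NaCl, 100 mM sodium phosphate, pH 7.0. Equal concentrations let you compare the slopes directly.
3. Load replicate wells of both samples on one plate, along with your usual enzyme-free blanks, and let them reach room temperature.
4. Add NADH to 500 μM and read absorbance at 340 nm every 15 seconds, shaking at 300 rpm.
5. Wait for a steady signal, then add resazurin to 200 μM to start the reaction.
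6. Fit a straight line to the first 10 readings in each well and subtract the mean blank slope.
7. Divide the thawed sample's mean rate by the unfrozen sample's mean rate. Multiply by 100 to express this as the percentage of activity retained.
8. Repeat with fresh dilutions and separately frozen aliquots for three independent runs, and report the mean and spread.

A value near 100% means the enzyme tolerates your freezing procedure, and a consistently lower value measures the activity lost to freezing and thawing. Run the comparison as you proposed, and switch to unfrozen protein if the thawed aliquots are clearly slower.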